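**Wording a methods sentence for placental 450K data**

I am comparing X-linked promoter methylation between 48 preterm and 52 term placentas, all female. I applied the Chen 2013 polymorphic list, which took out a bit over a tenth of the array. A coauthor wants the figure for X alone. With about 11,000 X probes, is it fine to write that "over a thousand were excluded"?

**Accepted answer**

No, you excluded zero. That list has no X or Y entries, even though the same paper's cross-reactive list covers both. Your X data are therefore still unfiltered for polymorphisms. Sex-chromosome coverage varies between lists, so an array-wide fraction cannot tell you the X loss.

Match candidate lists to the manifest and tally unique probes by chromosome. Refilter with a recent one that demonstrably includes X, expecting about 150–180 X removals at minor allele frequencies above 1%. Then report the actual number, reference version and cutoff.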